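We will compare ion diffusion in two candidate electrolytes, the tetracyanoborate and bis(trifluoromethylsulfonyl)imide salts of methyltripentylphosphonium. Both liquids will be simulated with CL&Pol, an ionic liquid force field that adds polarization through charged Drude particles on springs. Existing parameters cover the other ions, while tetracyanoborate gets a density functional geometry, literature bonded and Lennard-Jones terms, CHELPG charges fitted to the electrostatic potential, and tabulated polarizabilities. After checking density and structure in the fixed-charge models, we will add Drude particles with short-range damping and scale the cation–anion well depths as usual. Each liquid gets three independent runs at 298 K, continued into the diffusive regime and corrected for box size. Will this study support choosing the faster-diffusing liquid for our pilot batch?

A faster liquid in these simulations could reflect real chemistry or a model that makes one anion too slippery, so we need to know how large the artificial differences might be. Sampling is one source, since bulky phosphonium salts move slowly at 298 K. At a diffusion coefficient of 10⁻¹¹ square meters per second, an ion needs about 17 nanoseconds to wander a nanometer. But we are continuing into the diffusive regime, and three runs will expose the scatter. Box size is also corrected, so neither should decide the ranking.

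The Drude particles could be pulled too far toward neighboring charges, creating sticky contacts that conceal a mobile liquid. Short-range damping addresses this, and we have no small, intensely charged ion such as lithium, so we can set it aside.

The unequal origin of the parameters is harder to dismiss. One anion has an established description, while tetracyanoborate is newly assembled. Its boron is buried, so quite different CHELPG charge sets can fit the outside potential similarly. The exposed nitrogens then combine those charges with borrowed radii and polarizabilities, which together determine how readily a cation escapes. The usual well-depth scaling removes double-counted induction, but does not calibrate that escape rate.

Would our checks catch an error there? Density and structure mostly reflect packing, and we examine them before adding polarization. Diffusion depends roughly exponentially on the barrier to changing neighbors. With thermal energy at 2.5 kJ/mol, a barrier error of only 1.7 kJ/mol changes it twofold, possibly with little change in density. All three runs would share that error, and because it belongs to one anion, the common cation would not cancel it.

So would an equally defensible charge set give us a different answer? We can find out by changing only the tetracyanoborate charges. Atomic dipole moment corrected Hirshfeld (ADCH) charges make a useful alternative, since they come from dividing up the electron density and need no fit for the buried atoms.

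No argument from our design says which set is better. It took numerical experiments to find that CHELPG tetracyanoborate tends to aggregate when polarized, making diffusion several times too slow, whereas ADCH charges bring it close to experiment. This rests on a narrow range of phosphonium liquids, and the mechanism is unsettled. Still, such a slowdown could make us reject the more mobile electrolyte.

I am therefore fairly sure that the present plan is unsafe for choosing the batch. We should build the production model with ADCH charges, still scaling only cation–anion well depths. Let us first compare anion–anion radial distributions in short polarizable runs with each charge set, then require agreement with measured density and diffusion before trusting the order.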